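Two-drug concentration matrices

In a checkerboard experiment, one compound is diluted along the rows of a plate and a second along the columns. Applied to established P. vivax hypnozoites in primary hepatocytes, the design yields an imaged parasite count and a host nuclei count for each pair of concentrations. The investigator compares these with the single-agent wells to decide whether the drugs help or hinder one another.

Map host survival before calculating any interaction score. A parasite stays countable until it is cleared, and injured hepatocytes often seem unable to clear it. Counts may therefore fall across the middle of the matrix and climb again in the high-dose corner. A standard analysis calls this antagonism, although both drugs may still be damaging the parasite.

Mark each well with about 20% or greater nuclei loss relative to vehicle as unresolved. Display these wells, but base interaction scores on nontoxic ones, and omit toxic, rebounding points from the single-agent fits. Low counts in marked wells are also unreliable, because host injury can reduce counts nonspecifically.

Most importantly, retest toxic pairs with both drugs diluted tenfold and a hundredfold, even if they showed no inhibition. A pair tried only at 10 µM each may have overshot its useful range. Credit only reproducible inhibition with nuclei preserved.

The rebound has been observed on one platform and its mechanism remains unproven. Verify that yours tracks host damage, and otherwise examine precipitation, dispensing and segmentation.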